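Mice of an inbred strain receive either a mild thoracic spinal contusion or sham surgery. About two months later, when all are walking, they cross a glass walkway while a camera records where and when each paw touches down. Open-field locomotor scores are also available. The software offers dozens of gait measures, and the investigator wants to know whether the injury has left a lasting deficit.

Each measurement can be written as strain baseline + injury effect + noise. Subtracting a textbook norm leaves the injury effect mixed with the gap between that strain and the norm. Uninjured A/J mice can have a regularity index near 50%, so a norm of 95% creates a large apparent deficit. Only concurrent shams of the same strain cancel that term.

More importantly, the visible injury effect can itself depend on the baseline. Regularity index counts the share of footfalls in normal sequences. If those sequences are already disordered, a mild injury may add little, and even the correct subtraction gives nearly zero. The same reasoning applies to the abnormal print positions of A/J mice.

Contact times carry other information, because an animal can change which paws hold it up while its step order stays equally irregular. This leads to the following procedure.

1. Define support as 100 × time on a given paw combination / total time analyzed. Girdle support counts time on only the two forepaws or only the two hindpaws.
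2. Choose outcomes by strain. For A/J, put girdle support first and four-paw support second. For BALB/c, consider diagonal support, print position and regularity. For C57BL/6, consider print position and hindpaw base of support.
3. Pilot both groups at the endpoint, and demote measures on which they look alike. Allow about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05.
4. Reduce noise by averaging at least three uninterrupted crossings per mouse with plantar stepping. Use two-sided tests, since support could shift either way.
5. Adjust for speed, because slow walking keeps more paws down.
6. Suspect an insensitive measure if gait shows nothing while open-field scores remain low.

The strain rankings do not follow from the algebra. They rest on limited evidence in young adult males, so the pilot must confirm them.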